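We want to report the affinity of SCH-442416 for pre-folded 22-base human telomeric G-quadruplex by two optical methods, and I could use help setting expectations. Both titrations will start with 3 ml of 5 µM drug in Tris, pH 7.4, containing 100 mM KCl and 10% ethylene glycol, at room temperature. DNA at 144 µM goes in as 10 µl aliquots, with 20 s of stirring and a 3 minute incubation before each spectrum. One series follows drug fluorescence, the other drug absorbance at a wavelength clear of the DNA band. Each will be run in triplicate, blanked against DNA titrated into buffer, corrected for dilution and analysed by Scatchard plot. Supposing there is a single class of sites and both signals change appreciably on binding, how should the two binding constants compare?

Let's put the concentrations on the board first. Each aliquot adds about 0.48 µM quadruplex to 5 µM drug, so we reach one equivalent after roughly ten additions, with only about 3% dilution. Both series follow the same equilibrium under the same conditions. With one class of sites, each signal's fractional change reports the same fraction of drug bound, even if the signals differ in size or direction.

Could three minutes be too short? We would need a relaxation time of about a minute or longer for that to matter. Small molecules usually stack on or bind the grooves of a folded quadruplex within seconds or less. Even with a modest association rate of roughly 10⁵ per molar per second, micromolar partners equilibrate in a few seconds. A slow, ligand-driven change of fold is possible, but nothing here suggests one, and our DNA is already folded in potassium. Both series also share the same timing, so a lag would not readily separate their answers.

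Could absorption of the excitation light mimic quenching? The DNA reaches an absorbance of about 1 at 260 nm by one equivalent, and subtracting a DNA blank would not correct that attenuation. However, the drug has absorbance clear of the DNA band, so we can excite there. At 5 µM its own absorbance is probably around 0.1 or less, and only the change during titration matters, leaving an effect of a few percent against an appreciable binding signal.

We should therefore expect the two binding constants to agree within experimental error. Scatchard plots magnify uncertainty in the fully bound endpoint, so a difference of tens of percent, or even approaching twofold, would not imply different binding modes. We can run the titrations as planned and report both values as estimates of the same affinity.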